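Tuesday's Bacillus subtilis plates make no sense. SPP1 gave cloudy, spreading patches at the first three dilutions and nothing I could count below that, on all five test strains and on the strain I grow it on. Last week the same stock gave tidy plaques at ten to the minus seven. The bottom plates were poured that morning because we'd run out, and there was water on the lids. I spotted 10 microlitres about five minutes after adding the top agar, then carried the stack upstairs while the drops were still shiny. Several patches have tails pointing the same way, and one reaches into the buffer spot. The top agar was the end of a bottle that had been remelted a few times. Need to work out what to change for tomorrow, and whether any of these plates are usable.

My best bet is that the drops ran on wet plates. Fresh bottom agar, only five minutes of setting and moving the stack while the spots were shiny would all contribute, and the parallel tails and the patch reaching the buffer spot fit that. The remelted top agar is my second suspect, since a poorly set layer can slide or smear. A real drop in titre is less likely after one week, although running alone may not explain the lower dilutions if they were truly blank.

I can't use these plates for titres, efficiency of plating or host range. The propagation host failed too, and liquid crossed between spots, so even the positives are only hints. I'll photograph them and repeat, without picking any plaques.

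I'll pour bottom plates today and leave them on the bench overnight, then dry them with the lids ajar in the hood for 20 to 30 minutes. I'll make fresh 0.6 to 0.7% top agar with my usual divalent salts (about 10 mM magnesium or calcium), melt it once and hold it at about 50 °C. Each overlay gets a fresh exponential culture and 20 to 30 minutes to set on a level bench. Then I'll spot 5 µl of a new dilution series down to 10⁻⁸, leave the plates where they are until every drop has disappeared, and incubate them inverted. Halving the volume will halve the plaques per spot.

To separate the causes, I'll add one dry plate of the propagation host with the old top agar, if any remains. If both versions are tidy, it was moisture and handling; if only the old agar smears, the bottle contributed. I'll also pour full overlays with 100 µl of the 10⁻⁶, 10⁻⁷ and 10⁻⁸ dilutions, which should give a titre even if the spots misbehave. If those counts are well below last week's, I'll check the diluent and salts, restreak the host and try my reserve phage stock.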